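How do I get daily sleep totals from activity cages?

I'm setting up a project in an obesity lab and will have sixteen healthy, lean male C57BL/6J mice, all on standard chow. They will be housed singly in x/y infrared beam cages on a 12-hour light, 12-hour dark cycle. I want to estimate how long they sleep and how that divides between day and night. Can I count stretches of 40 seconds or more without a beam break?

Yes, use the 40-second rule. It runs into trouble when diet-induced obese mice are compared with lean ones, where it fails to recover the extra sleep that EEG shows in the obese animals. All of your mice are healthy, lean and chow-fed, which is the population in which the rule is validated.

1. Let the mice settle into single housing for a week, on the light schedule you will use for recording and with their usual food and water.
2. Collect three full days of beam data in 10-second bins. Note the times of lights-on and lights-off so that you can assign each bin to a phase.
3. Add the x and y counts within each bin. A bin is inactive when that sum is zero.
4. Find every run of at least four consecutive inactive bins and score the whole run as sleep. Score all remaining bins as wake. For example, three empty bins between movements contribute nothing, while nine contribute 90 seconds.
5. Convert to minutes by dividing the number of sleep bins by six.
6. Total those minutes for each light phase, each dark phase and each 24-hour day. When a run crosses a lighting transition, identify it as sleep first, then assign its bins to the phases in which they fall.
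7. Average the three days within each mouse. To express a 12-hour phase as percent time asleep, divide its sleep minutes by 720 and multiply by 100.
8. Summarize across the sixteen mice. Use a paired comparison for light versus dark, since each animal supplies both values. Mice are nocturnal, so expect more sleep in the light phase.

In your methods, state that sleep was estimated as at least 40 seconds without a beam break. Go ahead with the three-day recording, and report mean light-phase, dark-phase and daily sleep with their confidence intervals.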